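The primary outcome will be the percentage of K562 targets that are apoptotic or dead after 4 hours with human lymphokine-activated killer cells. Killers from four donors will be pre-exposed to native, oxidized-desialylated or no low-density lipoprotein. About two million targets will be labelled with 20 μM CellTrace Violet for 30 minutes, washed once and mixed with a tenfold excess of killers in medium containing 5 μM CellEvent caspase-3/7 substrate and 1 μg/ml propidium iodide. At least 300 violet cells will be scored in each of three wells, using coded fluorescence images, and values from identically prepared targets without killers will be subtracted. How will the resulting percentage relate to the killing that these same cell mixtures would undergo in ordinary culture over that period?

I'll start with the violet label, because it reacts with protein amines, including some on the target surface. At 20 μM it is at the high end of normal use, so could it injure K562 or mask the ligands that killers recognize? Direct toxicity would appear in the target-only wells. Altered recognition would not, but activated killers use several receptors, and the dye would have to disable a substantial share of their ligands. That seems unlikely with a label that mostly accumulates inside cells. The single wash leaves a little dye, but dilution, hydrolysis and reaction with medium components should keep the killers far dimmer than the targets.

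Next I wonder about the reporters, which are present throughout. The caspase substrate could in principle compete with natural substrates, but it is turned over, and at 5 μM it would have to suppress most executioner activity to matter. Perforin and granzymes also kill by caspase-independent routes, which propidium iodide detects. Propidium iodide at 1 μg/ml is largely excluded from living cells, and solvent from typical stocks should stay at a tolerated fraction of a percent.

Finally, could dead targets escape counting? The violet label is covalently bound, so most should remain identifiable at four hours, although a few may fragment.

I therefore expect the percentage to approximate killing in ordinary culture well, provided cells positive for either reporter are counted once. Simple subtraction makes it slightly low: with 5% background, true killing of 40% reads as 38%. Dividing by the fraction alive in the target-only wells corrects that.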